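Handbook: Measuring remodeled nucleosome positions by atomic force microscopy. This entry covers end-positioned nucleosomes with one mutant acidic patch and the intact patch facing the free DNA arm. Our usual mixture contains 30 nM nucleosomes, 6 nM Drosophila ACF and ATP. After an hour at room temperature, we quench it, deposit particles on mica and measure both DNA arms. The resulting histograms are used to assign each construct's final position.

1. Also deposit aliquots at 4, 17, 48 and 90 hours. With scarce ACF, these octamers linger centrally before approaching the far end, so equal arms at one hour can mislead.
2. Run 100 nM ACF in parallel, sampling from 15 seconds, because excess enzyme reveals the destination sooner.
3. Keep an ATP-free mixture throughout to detect spontaneous changes.
4. Assign positions only when late histograms several-fold apart in time agree and resemble the excess-enzyme histogram. The timing is only roughly known, so check it for each preparation.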